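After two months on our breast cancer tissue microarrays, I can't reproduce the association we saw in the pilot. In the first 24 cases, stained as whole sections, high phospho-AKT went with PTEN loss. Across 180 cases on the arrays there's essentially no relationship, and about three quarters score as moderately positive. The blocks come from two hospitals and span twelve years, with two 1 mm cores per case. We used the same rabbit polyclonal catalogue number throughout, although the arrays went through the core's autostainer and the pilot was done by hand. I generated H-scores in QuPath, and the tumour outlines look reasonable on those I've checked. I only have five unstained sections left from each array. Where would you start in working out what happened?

I'd first suspect that the array staining isn't reporting phospho-AKT. Three quarters scoring moderate suggests background from the autostainer protocol or a different polyclonal lot. Next comes phospho-epitope loss from delayed fixation or stored sections, then core sampling. A 24-case association could also have been chance.

Keep your five sections for now. Compare lot numbers, retrieval, dilution and detection, then inspect the slides for equally brown stroma and tumour. Plot H-scores by hospital, block age and array, and check agreement between paired cores. Check that PTEN-negative tumours retain stromal staining, too. Any pilot cases on the arrays are especially useful, and scoring virtual 1 mm cores on the pilot scans tests sampling for free.

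Then stain fresh sections from a few high and low pilot blocks by hand and on the autostainer. Include phosphatase-treated sections and paraffin-embedded pellets of PTEN-null MDA-MB-468 cells with and without a PI3K inhibitor. Signal that survives those treatments is nonspecific. If so, switch to a monoclonal such as D9E for Ser473 and titrate it on the autostainer.

Only then spend one section per array, keeping the rest cold and dry. If a validated stain still shows nothing within each hospital, trust the larger series over the pilot.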